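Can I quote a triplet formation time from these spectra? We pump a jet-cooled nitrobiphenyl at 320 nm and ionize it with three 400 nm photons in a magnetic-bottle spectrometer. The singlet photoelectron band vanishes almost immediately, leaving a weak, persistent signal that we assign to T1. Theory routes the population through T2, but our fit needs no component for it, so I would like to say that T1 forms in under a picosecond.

Your electrons come mostly from ejecting the excited electron while its hole stays put. If T2 has a deep hole, its matching cation may be unreachable, so T2 could be slow yet unseen.

Find every state's configuration and matching cation, particularly for triplets lacking a low-lying singlet analogue. At each excited state's geometry, subtract the gap up to that cation from your 9.3 eV. If little or nothing remains, the state may be hidden. Test that with extreme-ultraviolet probing or transient absorption, still pumping at 320 nm, before quoting a time.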